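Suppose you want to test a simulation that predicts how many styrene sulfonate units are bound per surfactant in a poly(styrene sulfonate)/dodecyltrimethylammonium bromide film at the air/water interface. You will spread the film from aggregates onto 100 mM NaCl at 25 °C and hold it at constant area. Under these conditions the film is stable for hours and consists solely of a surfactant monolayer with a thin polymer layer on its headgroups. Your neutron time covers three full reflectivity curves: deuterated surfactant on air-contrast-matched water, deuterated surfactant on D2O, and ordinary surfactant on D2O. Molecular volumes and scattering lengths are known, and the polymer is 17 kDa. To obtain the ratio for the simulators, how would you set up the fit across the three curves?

The ratio needs two surface amounts, and the three curves weight them differently. Deuterated surfactant on air-contrast-matched water mainly fixes the surfactant amount, with a smaller polymer contribution that must stay in the model. Ordinary surfactant on D2O is sensitive to the D2O displaced by headgroups and polymer, while deuterated surfactant on D2O helps locate that material relative to the tails. No curve gives the polymer alone, so they belong in one fit.

That assumes the three samples share a structure, although they are separately spread films with different isotopes. Isotope effects should be modest here, and sulfonate units have no exchangeable hydrogens to alter their scattering length. Variation in spreading matters more, because a coverage difference between films could be misread as polymer. Drift and attached aggregates need no parameters, given the stated stability and composition.

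The thickness and volume fraction of a thin polymer layer will be strongly correlated, but their product should be better determined, and that product is all the ratio requires. The 17 kDa chain mass does not enter, since I am counting repeat units. Small counterions contribute little scattering, but in 100 mM NaCl they can share charge compensation, so imposing one sulfonate per surfactant would assume the answer.

I would co-refine all three curves with layers for tails, hydrated headgroups and hydrated polymer, sharing the structural parameters and fixing the known volumes and scattering lengths. The headgroup and tail layers must contain equal numbers of molecules, and roughness should be common and near the capillary-wave value. I would fit surfactant per area and repeat units per area directly, with the latter equal to polymer volume fraction times thickness divided by repeat-unit volume. Their quotient, with an interval from the joint parameter distribution, goes to the simulators.

My one check would be to let surfactant coverage vary by a few percent between films and include any resulting shift in the uncertainty. I am fairly confident this will give a useful ratio, with the polymer amount dominating the error.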